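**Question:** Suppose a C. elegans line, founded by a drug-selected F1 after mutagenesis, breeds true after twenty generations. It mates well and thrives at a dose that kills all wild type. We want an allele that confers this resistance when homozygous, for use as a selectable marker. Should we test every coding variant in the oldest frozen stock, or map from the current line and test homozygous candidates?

**Best answer:** The usual fear in mapping is sensitive escapers contaminating the resistant pool, but your dose leaves none.

What catches my eye is the amount of breeding, since burdensome variants tend to vanish along the way. Root bacteria offer a similar pattern, with some dropping a marker plasmid as they multiply, so that final counts miss part of the strain.

Your founder might indeed have carried two recessive mutations, each heterozygous, with one since fixed and a partner in an essential gene purged. To explain that animal, you would sequence the earliest stock and retain heterozygous calls, however well the line now breeds.

But you want a marker that works when homozygous. Whatever the line has lost, it is still resistant, so it still contains everything you need. Map from the current line, recreate the homozygous candidates in a clean background, and keep the one that confers resistance.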